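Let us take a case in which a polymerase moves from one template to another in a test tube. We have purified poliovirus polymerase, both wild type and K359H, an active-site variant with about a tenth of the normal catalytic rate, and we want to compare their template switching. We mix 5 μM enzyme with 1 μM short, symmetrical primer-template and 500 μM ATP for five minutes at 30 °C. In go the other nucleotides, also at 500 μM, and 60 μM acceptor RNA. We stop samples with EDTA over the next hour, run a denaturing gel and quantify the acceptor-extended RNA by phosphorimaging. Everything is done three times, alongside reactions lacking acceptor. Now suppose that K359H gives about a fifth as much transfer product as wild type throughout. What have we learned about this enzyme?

The obvious reading is that K359H switches templates less readily than wild type. But a polymerase must load and copy the first template before it can transfer, so we should ask whether this slow enzyme simply fails to get that far in time.

Wild type adds tens of nucleotides per second at these nucleotide concentrations, so a tenth of that is still roughly a few per second. Our short template should be copied within seconds, and we sample for an hour. Loading is slower, but depends mainly on binding and rearrangement of the complex, and we allow five minutes with excess enzyme, ample time for even the variant to add its first nucleotide. Moreover, an enzyme that was merely late would gain ground as the hour passed, whereas ours stays at a fifth. The reactions lacking acceptor show us the fully copied donor and establish which products require transfer.

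The first reading therefore holds: under these conditions, K359H is about fivefold less effective at template switching.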